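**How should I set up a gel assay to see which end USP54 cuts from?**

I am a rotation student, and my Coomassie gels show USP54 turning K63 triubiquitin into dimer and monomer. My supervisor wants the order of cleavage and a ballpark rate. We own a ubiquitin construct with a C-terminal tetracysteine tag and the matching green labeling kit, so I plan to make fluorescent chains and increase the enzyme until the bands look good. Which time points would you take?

**Accepted answer**

Try 1, 3, 10, 20 and 60 minutes plus a zero, but change your dye first. That green reagent is FlAsH, which impairs USP54. Turning up the enzyme would give you attractive bands and a misleadingly low estimate of its activity. FlAsH binds thiols, and USP54 has a catalytic cysteine and three zinc sites, although that explanation is unproven.

Make trimers whose proximal ubiquitin has a short one-cysteine tail in place of the terminal glycine. Label for an hour at room temperature with TAMRA–maleimide (1.1 equivalents, PBS, 1 mM TCEP). Quench in 5 mM DTT, then dialyze and gel-filter.

Let your existing unlabeled chains determine how much enzyme to use, starting around 300 nM for 3 µM substrate. **Confirm on a Coomassie gel that the TAMRA version is digested just as quickly before you alter that amount.**

Then look at the earliest fluorescent product. A monomer means cutting next to the proximal ubiquitin, whereas a dimer means distal cutting. Fitting the uncut fraction to exp(−k_obs·t) gives your ballpark apparent rate.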